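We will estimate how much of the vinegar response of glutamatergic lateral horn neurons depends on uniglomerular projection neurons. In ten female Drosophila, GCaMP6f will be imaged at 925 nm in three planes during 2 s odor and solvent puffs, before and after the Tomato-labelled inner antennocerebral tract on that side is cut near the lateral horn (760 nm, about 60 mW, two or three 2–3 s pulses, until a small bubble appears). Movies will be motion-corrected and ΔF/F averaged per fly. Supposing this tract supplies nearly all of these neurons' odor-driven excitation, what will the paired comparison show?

Your readout is the odor-evoked rise in calcium in these neurons, divided by their resting fluorescence. It will fall if they lose excitation, but it could also fall if the cells are injured or the baseline changes, so those are the alternatives to weigh.

The main one is that the laser depresses the brain generally. To mimic your predicted result, it would have to almost silence neurons outside the lesion. Two-photon damage is concentrated at the focus, and a small bubble on a labelled tract usually marks a local injury. Nearby processes could be clipped, but widespread silencing is unlikely. Direct injury would also tend to show itself through beaded neurites or persistently bright GCaMP. If the tract contributed little and the cut stayed local, vinegar responses would largely persist.

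The second is optical. A lingering bubble or an axial shift, which in-plane motion correction cannot fix, could change the tissue you sample, while an injury-related calcium rise could inflate F and shrink ΔF/F. These effects are more likely to distort the size of a response than to erase it in all three planes. Let the bubble clear and the baseline settle, then match the planes and inspect raw fluorescence. A preserved response in the opposite lateral horn would be a convenient confirmation that the fly and odor delivery are still working.

Under your supposition, the paired comparison should show a large, consistent drop, with the vinegar response falling close to the solvent level on the cut side. The severed terminals are disconnected from antennal lobe spikes, so they will no longer relay the odor. Small residuals may come from spared fibres or other tracts, and the surviving, largely inhibitory mediolateral pathway will not restore the excitation. You can read the fractional loss of the solvent-subtracted response as dependence on this tract, whether direct or relayed through other neurons.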